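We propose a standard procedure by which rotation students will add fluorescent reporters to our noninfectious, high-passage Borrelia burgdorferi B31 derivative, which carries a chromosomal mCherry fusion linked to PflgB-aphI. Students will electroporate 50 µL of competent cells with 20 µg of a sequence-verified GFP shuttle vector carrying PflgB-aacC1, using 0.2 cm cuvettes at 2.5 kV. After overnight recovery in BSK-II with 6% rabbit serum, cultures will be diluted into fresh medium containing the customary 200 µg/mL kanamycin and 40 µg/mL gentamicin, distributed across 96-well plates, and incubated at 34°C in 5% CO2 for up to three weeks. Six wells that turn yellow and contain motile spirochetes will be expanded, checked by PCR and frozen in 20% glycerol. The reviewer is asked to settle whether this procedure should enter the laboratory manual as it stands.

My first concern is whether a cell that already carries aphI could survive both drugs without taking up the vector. Transformants will be a tiny minority after electroporation, so the parent need not be fully resistant to spoil the experiment. It only needs its tolerance lifted past 40 µg/mL gentamicin. What matters is how much margin the customary dose has, and whether a resident enzyme that modifies a related drug uses up that margin. Neither can be read from the procedure, and the usual classification of these markers gives no warning.

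Here I have to rely on what little has been measured in this organism, because reasoning goes no further. Susceptible cells are stopped by about 20 µg/mL, leaving only a twofold margin, while cells with PflgB-aphI can need about 80 µg/mL. The proposed mixture can therefore let untransformed cells fill the plate. Students would see yellow medium and motile spirochetes, and checking six wells by PCR would do nothing to enrich for the reporter.

The procedure should not enter the manual as written. I would keep kanamycin at 200 µg/mL and require at least 80 µg/mL gentamicin, well within what aacC1 permits. That figure may shift between backgrounds, so the laboratory should confirm it beforehand with twofold dilutions from 20 to 320 µg/mL against the mCherry parent, under the actual selection conditions, and go higher if the parent still grows.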